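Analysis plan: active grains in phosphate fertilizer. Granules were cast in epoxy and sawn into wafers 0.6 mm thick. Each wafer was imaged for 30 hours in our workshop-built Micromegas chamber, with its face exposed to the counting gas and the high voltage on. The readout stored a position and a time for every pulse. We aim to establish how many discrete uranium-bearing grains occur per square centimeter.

Tallying all hotspots could overcount, because air pockets in wafers thicker than about 100 µm can mimic weak grains, probably through discharges. Spectra cannot reliably separate them, and pockets follow a repositioned wafer. We will therefore plot each spot's counts in 25 equal time bins, retaining the earliest hours. Spots steady within counting noise will count as grains. Those climbing for hours to a plateau will be listed as probable pockets, fading ones as probable dust or electronic discharges, and sparse ones as unresolved. Since timing may differ in our chamber, we will also image a bubbly epoxy blank.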